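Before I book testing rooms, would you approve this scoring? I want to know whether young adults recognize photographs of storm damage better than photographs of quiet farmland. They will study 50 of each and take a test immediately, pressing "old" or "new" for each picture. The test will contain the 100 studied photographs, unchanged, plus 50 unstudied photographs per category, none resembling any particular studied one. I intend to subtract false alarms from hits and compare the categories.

Yes, that scoring suits your question.

Comparisons of emotional and neutral pictures become awkward when the test includes lookalikes, meaning pictures that closely resemble studied ones. In young adults tested immediately on scenes with "old," "similar" and "new" responses, scoring "new" answers to lookalikes favors neutral scenes, while scoring "similar" answers favors emotional ones. A claim about telling lookalikes from originals then needs both scores, and an independent test if they disagree.

Your unstudied photographs resemble no particular studied picture. There are no lookalike trials to score, so that conflict cannot arise, and a third button would serve no purpose.

For each participant, calculate the proportion of studied storm photographs called "old," then subtract the proportion of unstudied storm photographs called "old." Do the same for farmland. Compare the two scores within participants, and report the paired difference with its confidence interval, alongside the hit and false alarm rates. Describe the outcome as recognition of studied photographs. Keep your two buttons and book the rooms.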